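It is tempting to read a 30% loss of reporter protein after prime editing as 30% of genes edited. However, simply directing the editor's DNA-nicking enzyme to the gene can reduce protein without writing any edit. Nobody knows why, and a control guide that targets nothing misses it.

Similarly, when sugar is used to turn on a replacement gene in a bacterial mutant, recovery may come from the sugar. Galactose, for example, probably bypasses the metabolic defect. In both cases, the means of delivery can supply the result.

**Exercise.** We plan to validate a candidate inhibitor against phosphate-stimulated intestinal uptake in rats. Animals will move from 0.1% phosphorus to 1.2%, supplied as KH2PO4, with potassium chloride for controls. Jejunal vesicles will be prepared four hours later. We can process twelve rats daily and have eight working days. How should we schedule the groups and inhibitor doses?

**Solution.** The schedule assumes that a response belongs to one component of a package. When controls lack the package, everything it does is assigned to that component. Here phosphate stands for the edit or the gene, and the salt's acid for the nicking enzyme or the sugar.

Acidic high-phosphate meals can increase intestinal uptake, but the increase hasn't been reproduced with pH-matched meals. Eight days could thus go into inhibiting a response that phosphate alone doesn't produce. The evidence is mixed across labs, and acid's role is unproven, so establish the response first.

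KH2PO4 acidifies food, which neither potassium nor sodium chloride controls for. Make a blended diet, beginning with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Adjust it and the base to pH 7.2 in matching water slurries, and balance cations. Spend the first two days comparing base, acidic and blended diets, with four rats on each daily. Schedule the inhibitor doses against "phosphate-stimulated" uptake only if the blend also raises it.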